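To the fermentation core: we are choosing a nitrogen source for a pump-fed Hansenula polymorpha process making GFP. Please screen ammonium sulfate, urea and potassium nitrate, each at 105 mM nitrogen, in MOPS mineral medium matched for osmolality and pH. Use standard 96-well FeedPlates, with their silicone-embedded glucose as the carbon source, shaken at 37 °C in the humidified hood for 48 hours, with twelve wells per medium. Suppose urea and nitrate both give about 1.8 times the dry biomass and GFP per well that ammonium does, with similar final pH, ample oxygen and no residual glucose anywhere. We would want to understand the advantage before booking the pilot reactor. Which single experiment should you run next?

With no glucose left and ample oxygen, these cultures appear carbon limited, so biomass should equal the glucose delivered multiplied by the yield on it. GFP rose in step with biomass, which leaves no separate expression benefit to explain. The natural reading is that ammonium lowers the yield, and the natural follow-up is a small pump-fed comparison.

Yet if that comparison were run well and showed no advantage, what would have differed? The pump would have delivered equal glucose, which we have only assumed the plates did. Their release depends on water entering the silicone and dissolving the embedded crystals, so the medium can influence the feed. Zero residual glucose tells us only that the cells ate whatever arrived.

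Your nitrate result makes this a serious possibility. Nitrate must be reduced to ammonium at a considerable cost in reducing power, so it should give less biomass per gram of glucose. Urea also enters metabolism as ammonium. For both to win by the same large factor suggests that something is holding back the ammonium wells.

Acidification would usually be my suspect, but buffering and similar final pH argue against it. Nitrogen supply is equal, and this much ammonium is ordinary for yeast, making severe toxicity unlikely. Matching osmolality removes the most familiar cause of unequal release. However, ammonium is in equilibrium with a little uncharged ammonia, which can enter silicone and might alter release. That mechanism is conjecture, but unequal feeding is easier to believe than an 80% yield gain on nitrate.

We should next run a cell-free glucose release time course in the three media, using the same plate lot, fill volume, shaking and humidified 37 °C conditions for 48 hours. We would prepare glucose standards in each medium so that assay interference cannot mimic a difference. I expect the urea and nitrate wells to receive roughly 1.8 times as much glucose, in which case the advantage should disappear under pump feeding. I am moderately confident of that outcome, and very confident this is the experiment to run before booking the pilot.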